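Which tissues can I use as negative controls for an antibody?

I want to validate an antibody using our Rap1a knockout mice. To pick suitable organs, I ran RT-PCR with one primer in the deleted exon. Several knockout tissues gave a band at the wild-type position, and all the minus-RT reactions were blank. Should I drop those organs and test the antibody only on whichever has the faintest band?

Search mouse assemblies with the spliced Rap1a sequence before dropping anything. Rap1a has two transcribed retrocopies, intronless insertions that survive the knockout and can bind both primers. Their RNA gives full-sized bands with blank minus-RT reactions, so brightness cannot rank your controls.

Align the copies with Rap1a and pick an enzyme cutting only the parental amplicon. Digest each tissue's product beside wild-type and pure parental controls. Organs lacking the parental fragments remain candidates. Endogenous protein from the copies hasn't been demonstrated, but compare their predicted proteins with your epitope before interpreting residual staining.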